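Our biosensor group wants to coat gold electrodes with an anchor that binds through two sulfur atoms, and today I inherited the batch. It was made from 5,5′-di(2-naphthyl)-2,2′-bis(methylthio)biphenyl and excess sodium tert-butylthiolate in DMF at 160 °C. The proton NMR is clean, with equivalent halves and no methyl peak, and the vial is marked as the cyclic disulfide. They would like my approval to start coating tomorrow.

I cannot approve a two-sulfur anchor without counting its sulfurs. Such hot thiolate treatment can turn this kind of biaryl largely into a dibenzothiophene, which has only one and would look equally symmetric. Tonight I will look for its bay protons, a narrowly split signal far downfield, probably beyond δ 8. Then I will request accurate mass with gentle ionization. The disulfide lies 30.047 below the precursor, and the dibenzothiophene lies 62.019 below. Little is known about how general this closure is, so coating waits for that measurement.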